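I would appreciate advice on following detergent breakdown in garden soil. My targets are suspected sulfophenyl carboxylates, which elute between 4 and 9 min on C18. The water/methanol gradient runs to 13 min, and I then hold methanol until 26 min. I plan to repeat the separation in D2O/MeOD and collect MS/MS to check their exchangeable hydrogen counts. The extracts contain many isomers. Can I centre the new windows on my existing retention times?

A hasty answer would see detergent chemistry and a long methanol hold, then widen every window by minutes. For your targets, that would only waste scans and invite mismatches between isomers. Large advances in D2O/MeOD are a concern for surfactants with a polar head and long apolar tail that normally elute during the hold. Yours elute at 4–9 min, well within the gradient, and they have polar groups at both ends.

Go ahead with your existing times. Start with about ±0.4 min, and adjust using a standard run in both eluents, since small shifts vary with column and matrix. Put the exchanged masses on an inclusion list, because signals tend to fall by about half. For n hydrogens on O, N or S, [M−D]⁻ lies (n−1) × 1.00628 above the normal ion, so a candidate with two acidic hydrogens gains 1.00628. Isolate about 1 m/z, and distinguish that signal from the carbon-13 peak 0.0029 Da lower. Finally, confirm the pairs by accurate mass, corresponding fragments and consistent behaviour across the homologues.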